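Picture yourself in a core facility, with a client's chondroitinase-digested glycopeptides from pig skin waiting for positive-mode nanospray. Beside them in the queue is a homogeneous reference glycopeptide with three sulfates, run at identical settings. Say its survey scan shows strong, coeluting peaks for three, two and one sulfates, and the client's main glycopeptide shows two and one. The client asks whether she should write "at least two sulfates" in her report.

She should, and the ordinary caution about fragile sulfates is right here. Remember when that caution costs you information: with trimmed chains in Orbitrap Fusion nanospray, source loss can be limited, and people may discard useful precursor masses because HCD strips sulfate afterward.

But look at our reference. It goes in with three sulfates and loses a substantial amount before any HCD. Whatever the reason, these settings undercount, so the client's lighter peak cannot be read as a natural form. Take her peptide identity from HCD and, with any phosphate subtracted, report the precursor count as a lower bound.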